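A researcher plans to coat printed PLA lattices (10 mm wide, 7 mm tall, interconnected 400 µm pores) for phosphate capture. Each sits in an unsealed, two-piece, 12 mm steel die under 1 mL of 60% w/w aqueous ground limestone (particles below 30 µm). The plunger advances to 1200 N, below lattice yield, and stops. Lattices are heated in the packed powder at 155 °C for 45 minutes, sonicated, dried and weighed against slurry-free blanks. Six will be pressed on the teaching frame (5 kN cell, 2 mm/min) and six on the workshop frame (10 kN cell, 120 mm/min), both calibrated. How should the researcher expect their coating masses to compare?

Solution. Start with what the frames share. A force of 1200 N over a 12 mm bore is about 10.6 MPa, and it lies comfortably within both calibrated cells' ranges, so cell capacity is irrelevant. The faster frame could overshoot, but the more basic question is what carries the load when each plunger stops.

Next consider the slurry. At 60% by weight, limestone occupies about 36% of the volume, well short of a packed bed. It can flow at that concentration, but losing about 0.4 mL of water would turn the whole millilitre into a rigid cake, and it would thicken well before then. Could that happen before the pores fill? The die is unsealed, and the corresponding 3.5 mm of travel takes nearly two minutes on the teaching frame, against under two seconds on the workshop frame. The slow plunger may therefore end up loading a cake around a poorly filled lattice. Neither wide pores nor reaching 1200 N proves that limestone got inside.

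Argument goes no further than making that possible. It takes an experiment to know the direction, and the finding so far is that slow pressing tends to leave very little coating, whereas 100–200 mm/min coats well at the same force. This rests on one material system, and the role of water loss is unconfirmed.

The researcher should expect the workshop lattices to gain clearly more mass, and treat the teaching frame's speed as likely to leave sparse coatings. A section through one lattice per batch will show how far the powder entered. Later batches should be pressed at 120 mm/min all the way to the target, with overshoot checked on a spare.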